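An outcome that is easily achieved in full says little about the forces behind it. I have been reading about phage plaques, the clear spots that these viruses make in bacterial lawns. A defense gene can cut phage multiplication while barely changing the count, probably because a reduced brood still makes a spot.

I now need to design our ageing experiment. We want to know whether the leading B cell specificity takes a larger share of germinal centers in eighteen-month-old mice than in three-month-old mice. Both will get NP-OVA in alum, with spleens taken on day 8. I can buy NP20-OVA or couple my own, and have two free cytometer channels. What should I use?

I could easily arrange a test in which one side always wins, and then changes in its advantage would scarcely show. NP dominance would be my plaque count. At 20 NP per OVA, young mice already have almost no OVA binders, so I might dismiss an age effect that had no space to appear. Whether age has one, I don't know.

Phage workers can switch to measuring growth in liquid, but I need a different antigen. I will skip the dense stock and couple about 3 and 9 NP per OVA. In young mice, I will confirm that OVA leads with the first and NP with the second, with both populations present. My two channels go to differently labeled NP and OVA probes. If age strengthens dominance generally, the leader-to-runner-up ratio should increase under both conjugates.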